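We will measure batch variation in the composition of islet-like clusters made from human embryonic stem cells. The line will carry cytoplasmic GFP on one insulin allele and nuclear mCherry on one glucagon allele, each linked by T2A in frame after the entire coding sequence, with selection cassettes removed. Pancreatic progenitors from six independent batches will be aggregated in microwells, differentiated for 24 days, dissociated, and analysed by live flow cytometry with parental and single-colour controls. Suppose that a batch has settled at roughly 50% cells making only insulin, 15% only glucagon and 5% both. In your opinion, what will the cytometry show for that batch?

T2A makes each fluorophore in step with its hormone, but the two then part company: the hormone is stored and secreted, while the reporter stays behind and turns over separately. That would distort the counts if many cells had just switched a hormone on or off. Here, fluorophore maturation takes hours and decay takes roughly days, against a 24-day differentiation whose composition has settled, so few cells should be mislabelled. Both promoters are also strong enough for one tagged allele to give a clear signal.

With gates and compensation set from the controls, I expect about 50% GFP-only, 15% mCherry-only, 5% double-positive and 30% double-negative cells among live singlets.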